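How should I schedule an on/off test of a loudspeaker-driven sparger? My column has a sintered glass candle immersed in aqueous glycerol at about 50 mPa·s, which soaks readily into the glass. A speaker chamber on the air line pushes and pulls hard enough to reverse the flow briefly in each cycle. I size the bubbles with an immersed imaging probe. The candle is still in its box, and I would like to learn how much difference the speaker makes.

Bubble size from a porous sparger in a viscous, wetting liquid depends on whether the gas has previously been oscillated. Reverse strokes probably pull liquid into the pores and narrow them, so later steady bubbles can be around a third smaller. This may last half an hour or persist until drying. Toggling your speaker would therefore shrink the control bubbles and hide part of its benefit.

Get all your speaker-off baseline data first:

1. Install the candle clean and dry. Position and focus the probe using steady air. Adjust the speaker only with the column valved off.
2. Once size settles, collect the entire baseline, spread over as long as you intend to run the speaker. Its slope estimates drift.
3. Turn the speaker on, match the mean flow leaving the column, let size settle again, and collect all speaker-on data.
4. If you can, switch off and keep sampling for an hour or more. Label these readings by elapsed time, and keep them out of both the baseline and any drift correction.
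5. For an independent repeat, drain, wash and dry the column and candle, then verify that the first baseline returns. Readings from one fill are repeated measurements of one run.

Call the number-mean diameters before, during and after sound S, O and P. The speaker's reduction is 1 − O/S, and the lingering effect is 1 − P/S. Trust the reduction only if S − O clearly exceeds the extrapolated drift. Overlay the histograms too, since the afterward distribution often resembles a mixture of the other two. Recovery requires both mean and distribution to be back within baseline scatter. A plateau is insufficient.

The evidence is narrow, and glass may differ from ceramic. Run a separate fill with the speaker off throughout to check what time alone does.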